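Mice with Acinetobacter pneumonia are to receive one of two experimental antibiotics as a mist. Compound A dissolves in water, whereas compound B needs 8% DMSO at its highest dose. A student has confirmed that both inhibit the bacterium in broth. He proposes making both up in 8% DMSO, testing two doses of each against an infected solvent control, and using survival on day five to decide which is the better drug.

Survival reflects a drug and its vehicle acting together, and the vehicle's contribution can change with the dose.

**Why might the student's design mislead him?**

His control captures only the solvent's effect without drug. If DMSO removes most of A's protection at the high dose, he could discard a treatment that works well in water.

**Which groups should he run, and what should he calculate?**

He needs A in water, B in 8% DMSO, and a simultaneous infected sham for each vehicle. A in 8% DMSO serves only as a bridge, preferably at both doses, with the higher taking priority. Each group's benefit is its survival minus its own sham's. A's benefit in DMSO minus its benefit in water estimates the interaction at each dose.

**When could he return to a shared vehicle?**

He could do so once the confidence intervals exclude an interaction large enough to matter. Matching shams or a nonsignificant test with few mice are insufficient. The effect is only tentatively established, in another drug class and at another DMSO concentration, so his own bridge must decide.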